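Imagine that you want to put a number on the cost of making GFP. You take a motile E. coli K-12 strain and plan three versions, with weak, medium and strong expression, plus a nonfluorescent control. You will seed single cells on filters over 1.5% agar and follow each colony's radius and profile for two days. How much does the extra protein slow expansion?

Each measurement comes from an outline built by one cell's descendants, and flagella can influence that outline. You might expect stiff agar to prevent this. Yet in at least one motile K-12 line, filter colonies grow lopsided, while ΔfliC colonies, lacking flagellin, grow symmetrically and reproducibly. A small burden could disappear in that lopsidedness.

So look at about twenty parental colonies at 24 and 48 hours. If they're round and alike, carry on. If not, verify that ΔfliC makes them rounder and more alike, and build all three reporters and the control in it.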